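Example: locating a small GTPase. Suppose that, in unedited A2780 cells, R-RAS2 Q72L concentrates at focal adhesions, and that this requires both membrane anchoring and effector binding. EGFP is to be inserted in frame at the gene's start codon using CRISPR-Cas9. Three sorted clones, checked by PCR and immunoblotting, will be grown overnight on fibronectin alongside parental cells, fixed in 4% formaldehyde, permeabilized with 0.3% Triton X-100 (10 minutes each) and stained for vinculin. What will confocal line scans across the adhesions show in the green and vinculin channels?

The fusion has to keep both membrane anchoring and effector binding, so the first question is whether EGFP, which is about as large as R-RAS2, gets in the way. The lipid modifications are at the carboxyl terminus, which this insertion leaves intact, and effectors bind the switch regions, which amino-terminal tags generally leave accessible in Ras proteins. The tag would have to disrupt one of these substantially to erase the localisation, and that is unlikely. Expression from the native locus also avoids swamping the adhesions with excess protein.

The Triton deserves a thought because it removes membrane lipids as well as admitting antibody, and lipid-anchored proteins can leave with them. Here, though, formaldehyde comes first, and the adhesion pool is bound to effectors in a dense protein assembly where it should crosslink readily. Losing the peaks would require extracting most of that pool. Ten minutes in 0.3% Triton is more likely to remove some freely diffusing membrane protein, which could sharpen the contrast. EGFP itself remains fluorescent through this treatment.

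Finally, endogenous expression may be dim enough for autofluorescence or vinculin bleed-through to matter. Autofluorescence is unlikely to follow adhesion outlines, and your identically stained parental cells will reveal either effect.

I would expect green peaks that coincide with the vinculin peaks in all three clones, provided the tagged allele carries Q72L. Vinculin should rise sharply across each adhesion, while the green peak will probably be weaker and perhaps broader, above some diffuse membrane signal. Parental cells should show vinculin peaks with only flat background in green. The overlap will reflect real adhesion localisation, although the peak-to-background ratio may differ from that in living cells.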